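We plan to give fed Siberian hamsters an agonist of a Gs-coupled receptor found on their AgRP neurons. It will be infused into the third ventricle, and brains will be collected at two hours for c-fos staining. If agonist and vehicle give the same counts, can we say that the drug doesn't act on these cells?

No. You would be declaring a process absent because one of its possible sequels was absent, and anything that stops short of that sequel escapes such a test. Fungal geneticists can make this error by scoring cell fusion from colony numbers. Some mutants fuse well but form few colonies, probably because growth fails afterwards.

In your design, receptor signalling is the fusion and c-fos production is the colony. Equal counts could lead you to dismiss an effective drug.

In mice, a Gs-DREADD in AgRP neurons can increase phosphorylated CREB (pCREB) and cause days of extra feeding while c-fos shows no detectable change. A Gq-DREADD gives the reverse staining result, and the explanation isn't known. Whether a native hamster receptor behaves this way needs checking, so pilot pCREB alongside c-fos in identified AgRP cells, using fed animals early in the light phase. A pCREB increase over vehicle would show a response that c-fos had missed. In that case, make pCREB your endpoint and size the experiment on it.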